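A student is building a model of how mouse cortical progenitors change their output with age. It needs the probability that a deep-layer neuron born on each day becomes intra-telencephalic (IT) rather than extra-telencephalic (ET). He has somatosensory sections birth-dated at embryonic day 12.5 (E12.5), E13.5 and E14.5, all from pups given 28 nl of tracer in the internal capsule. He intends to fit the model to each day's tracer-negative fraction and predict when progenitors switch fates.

Young IT neurons broadly grow axons into the corpus callosum, often temporarily, whereas traced ET neurons almost never do.

**1. What would his intended fit get wrong?**

It could predict a switch from IT to ET production that is an artifact. His injections mostly mark E13.5 neurons, so nearly the entire E12.5 cohort would enter the model as IT. Yet that cohort lacks callosal labeling too, and may be a TLE4-positive layer 6 population.

**2. How should he obtain the probabilities?**

He should fill the callosal tract to saturation with 0.5% fluorescent cholera toxin B on postnatal day 5. Waiting until after pruning loses about two-thirds of layer 6 labeling. On day 10, he should calculate, for each layer and birth date in the opposite hemisphere, the tracer-positive share of birth-dated excitatory neurons.

**3. What should he check before fitting?**

He should discard brains unless most upper-layer and layer 5A neurons are labeled. Even good fills may miss some deep IT cells, so neurons negative by both routes need a separate category and marker staining.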